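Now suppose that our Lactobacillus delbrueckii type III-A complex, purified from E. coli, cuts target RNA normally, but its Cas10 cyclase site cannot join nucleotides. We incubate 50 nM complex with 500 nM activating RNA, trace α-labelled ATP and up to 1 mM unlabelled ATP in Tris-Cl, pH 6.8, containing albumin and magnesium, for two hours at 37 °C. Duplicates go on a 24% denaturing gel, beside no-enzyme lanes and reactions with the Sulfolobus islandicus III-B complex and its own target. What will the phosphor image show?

Your image will report only where the α-phosphate of ATP ends up. The activating RNA is unlabelled, so its normal cleavage will be invisible. If Cas10 cannot join nucleotides, it cannot move the label into either cyclic or linear oligoadenylates.

One question is whether magnesium could be the wrong metal and hide activity. That would require an almost absolute need for another ion, whereas Cas10 cyclases generally work with magnesium. Under your premise, there is also no joining activity for another metal to reveal.

Something else could still alter the label. Over two hours, a trace E. coli ATPase, or hydrolysis by the complex itself, could produce labelled ADP or AMP. Converting a tenth of 1 mM ATP would take 2,000 turnovers per complex, and many more per molecule of a minor contaminant. Some conversion is possible, particularly with little unlabelled ATP, but these products would run in the mononucleotide region, and a contaminant's activity should not depend on the specific target RNA.

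The Sulfolobus complex comes from a thermophile, so it may be much slower at 37 °C. Incubate that control at around 70 °C to get a dependable product marker. This affects the strength of the comparison without changing what your own complex does.

You should see the L. delbrueckii lanes looking essentially like the no-enzyme lanes at every ATP concentration, with a strong, fast-running band of unused ATP, perhaps faint hydrolysis products nearby, and no cyclic oligoadenylate band or oligomer ladder. The active Sulfolobus reactions should show less ATP and a distinct, slower product, mainly cyclic tetra-adenylate.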